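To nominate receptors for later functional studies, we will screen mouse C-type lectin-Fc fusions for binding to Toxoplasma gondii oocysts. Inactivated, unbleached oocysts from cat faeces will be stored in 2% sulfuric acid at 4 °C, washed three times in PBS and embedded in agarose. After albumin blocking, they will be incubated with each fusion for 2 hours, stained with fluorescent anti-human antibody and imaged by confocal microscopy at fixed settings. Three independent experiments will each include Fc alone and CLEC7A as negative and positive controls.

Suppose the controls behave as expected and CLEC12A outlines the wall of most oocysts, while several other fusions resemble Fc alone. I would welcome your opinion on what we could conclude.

Let's start with what else could make that outline. CLEC12A recognises urate crystals, and faeces can pick up urine. Cats convert most urate to allantoin, so the supply is small, although cold acid would favour precipitation of whatever remained after purification.

We can put rough numbers on it. An oocyst has about 400 square micrometres of surface, so a 10 nm crystalline coat would weigh around 7 pg, or 7 µg per million oocysts. A millilitre of neutral PBS can dissolve roughly 60 µg. Three washes, blocking and staining should therefore remove a thin coat. Larger crystals might survive, but we would see scattered bright particles, which would hardly outline most oocysts.

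Now we can set delivery against incubation time. An Fc fusion crosses 100 µm of dilute agarose in roughly minutes, compared with the two hours allowed, and CLEC7A confirms access. General stickiness is also unlikely, since Fc alone and several other fusions remain dark.

That leaves the history of the surface. Acid storage and inactivation could alter ligands, and some tightly adsorbed faecal material could persist. Nothing here points to either as the source of a consistent wall pattern, but our conclusion should refer to oocysts prepared this way.

We can conclude that CLEC12A-Fc binds selectively to the wall of these oocysts and nominate it for functional work. We have not identified the ligand or shown signalling, and the negative fusions show only no detectable binding under these conditions. A CLEC12A reporter assay or receptor-deficient phagocytes would be a sensible next step.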